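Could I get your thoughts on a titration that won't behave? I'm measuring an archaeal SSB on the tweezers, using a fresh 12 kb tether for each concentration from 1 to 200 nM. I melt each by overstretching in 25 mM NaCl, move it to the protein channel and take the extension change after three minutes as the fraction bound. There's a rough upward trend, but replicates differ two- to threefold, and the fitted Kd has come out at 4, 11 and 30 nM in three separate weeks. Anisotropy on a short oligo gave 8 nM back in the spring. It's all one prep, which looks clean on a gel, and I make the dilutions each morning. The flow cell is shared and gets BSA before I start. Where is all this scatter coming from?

Most likely each tether offers a different amount of ssDNA. Overstretching peels from ends and random nicks, and the strands can reanneal, so raw extension change isn't fraction bound. Check whether the outliers in your existing data track how single-stranded each tether looked beforehand.

Use a construct attached through both ends of one strand, flush the other away, and confirm the plateau has gone. Then titrate upwards on each tether at one force, normalising to a final saturating step.

Three minutes may also be too short at low concentrations, so follow 1 nM until it levels off. If responses rise through the day, suspect adsorption, and use low-bind tubes and flush protein until readings repeat.

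Rerun the anisotropy to check the prep's activity, but don't expect the tweezers to match 8 nM, since force and cooperativity shift affinity.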